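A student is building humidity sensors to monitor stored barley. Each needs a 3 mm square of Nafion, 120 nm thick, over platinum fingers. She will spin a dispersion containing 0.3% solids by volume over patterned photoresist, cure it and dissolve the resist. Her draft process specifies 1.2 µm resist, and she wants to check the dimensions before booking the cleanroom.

1. What would a quick approval get wrong?

It would count a tenfold margin over the dry film as sufficient. The liquid depth is roughly 120 nm divided by 0.003, or 40 µm, which submerges her resist.

2. What should she specify?

She should start with 15–20 µm resist. Tall walls probably emerge while the dispersion still flows, isolating each square before a tearable sheet forms.

3. Is that height essential?

The minimum is unknown, and support comes from one laboratory. She should check a coupon for missing or joined squares.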